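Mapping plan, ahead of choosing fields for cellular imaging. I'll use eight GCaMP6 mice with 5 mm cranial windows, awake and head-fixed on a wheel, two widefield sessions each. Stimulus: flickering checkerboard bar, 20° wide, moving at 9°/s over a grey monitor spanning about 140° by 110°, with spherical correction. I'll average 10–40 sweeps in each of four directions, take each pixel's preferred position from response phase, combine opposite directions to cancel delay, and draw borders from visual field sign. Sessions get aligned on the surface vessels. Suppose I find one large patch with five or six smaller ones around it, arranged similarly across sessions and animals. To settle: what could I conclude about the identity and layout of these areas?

Let's follow bar position from the screen to the border we draw. Spherical correction makes screen position correspond to visual angle, but the retina receives that angle relative to gaze, and awake mice move their eyes. Could that displace our borders? Head-fixed mice mostly hold their gaze, with occasional, mainly horizontal shifts of roughly 5–10°, against a 20° bar and a 140° field. Shifts unrelated to the sweep blur the average, while a steady offset moves all preferred positions together and leaves gradient reversals in place. To rearrange patches, we would need large movements locked to the stimulus, which are unlikely with this bar.

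Next, retinal position becomes cortical firing and then fluorescence, picking up calcium lag and a slower blood-volume signal. At 9°/s, a half-second lag is 4.5°, but opposite sweeps cancel that shared delay. Light scatter and pooling over cells and neuropil then blur the map, losing fine detail while preserving the broad gradients.

Finally, those gradients become field sign, which keeps the handedness of each map and discards its absolute position. We can lose areas outside the window, miss weakly driven ones, or merge neighbours of the same sign. That limits the count and the precision of the edges, but it would not create the same arrangement in eight mice.

We can therefore identify the large patch as V1 and the surrounding patches as higher visual areas with their own retinotopic maps. By position and sign, we would expect LM laterally, AL anterior to LM, RL at the anterolateral margin of V1, and AM and PM medially, with a sixth perhaps LI or P. LM, RL and PM should be opposite in sign to V1, while AL and AM share its sign. This is the standard layout, though not a complete inventory, and we can use the vessels to place cellular imaging fields comfortably inside the borders.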